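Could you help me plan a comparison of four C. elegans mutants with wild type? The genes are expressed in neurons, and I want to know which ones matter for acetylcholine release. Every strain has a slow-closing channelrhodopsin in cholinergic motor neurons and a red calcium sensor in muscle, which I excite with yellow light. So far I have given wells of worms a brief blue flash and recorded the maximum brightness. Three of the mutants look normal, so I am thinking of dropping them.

Keep all four for now. Even severe defects in vesicle loading or priming can leave the calcium peak unchanged, probably because the muscle becomes more excitable. Prolonged stimulation reveals them as earlier fatigue, presumably as usable vesicles run out.

1. Prepare about 1,000 animals per well, in at least three independent replicates. Include wild type, animals raised without retinal and, if possible, a known release mutant.
2. Record a baseline, then hold the blue light on for about 120 seconds. A flash will not do, because your yellow imaging light closes the channelrhodopsin.
3. Subtract the fluorescence offset caused by blue light, and confirm that the wells without retinal are flat. Expect wild type to peak near 10% ΔF/F₀ within 20 seconds and then decline. Do not borrow timings from single worms, which respond several times faster.
4. Divide each trace by its own peak: N(t) = ΔF(t)/ΔF(peak), where ΔF is the change from baseline.
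5. Plot mutant minus wild-type N(t). Fatigue shows as negative values after roughly 20–25 seconds.
6. Average N(t) over a late window. Start with 90–120 seconds, move it to where pilot controls separate best relative to their scatter, and then fix it. Measure how far each strain falls below wild type. This index is untested, so validate it on fresh controls.
7. Keep peak height and time to peak alongside it. Weak or delayed responses can look sustained after scaling, and the index misses changes in amplitude alone.

A normal peak with early decline fits a loading or priming defect. A faster rise with marked fatigue suggests recycling. Smaller responses fit receptor or synaptotagmin defects, while presynaptic calcium-channel defects can give larger ones with normal kinetics. These patterns rest on few alleles, and loading defects can mimic recycling defects, so use electrophysiology before assigning a mechanism.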